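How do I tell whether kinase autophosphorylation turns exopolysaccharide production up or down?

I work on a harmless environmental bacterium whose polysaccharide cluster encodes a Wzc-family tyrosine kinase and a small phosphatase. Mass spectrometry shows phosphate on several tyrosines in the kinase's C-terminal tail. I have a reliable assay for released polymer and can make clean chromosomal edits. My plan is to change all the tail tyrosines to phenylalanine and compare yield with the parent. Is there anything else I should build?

Yes. Establish the direction with strains that keep their tyrosines. In this family, an unphosphorylated tail can grip the next subunit through a tyrosine hydroxyl. Adding phosphate breaks that contact, and removing the hydroxyl can too. Your mutant could therefore carry no tail phosphate yet act phosphorylated, giving you the answer backward.

1. Locate the catalytic Walker A lysine by alignment and change it to alanine. Keep the gene, since export may need the protein even without its activity.
2. Delete the phosphatase in a second strain to raise phosphorylation. Changing its catalytic cysteine, if present, to serine is an option, though the phenotype may differ from a deletion.
3. Combine both mutations. The double should resemble the dead kinase if the phosphatase works by undoing this kinase's activity.
4. Assay polymer from all three alongside the parent, because colonies can look unchanged when output rises. More from the dead kinase and less from the phosphatase mutant indicates inhibition by phosphorylation. The opposite indicates stimulation. If both drop, cycling may be needed, but protein loss or poor nucleotide binding could also be responsible.
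5. Blot for the kinase and for phosphotyrosine. The dead protein may be scarce even when yield rises. Verify inactivation by comparing the double with the phosphatase mutant, since active phosphatase can erase even the parent's signal.

Then use phenylalanine mutants to map residues, calling them unphosphorylated mimics only if they match the dead kinase. If they disagree, measure oligomer mass by size-exclusion chromatography with light scattering. Include phosphatase-treated wild type, as recombinant kinase can arrive already phosphorylated.

Evidence for the reversal is limited to one organism, and the mechanism is inferred. Some bacteria need kinase activity to make polymer, so let your strains decide. They will not distinguish the tail from the kinase's other targets.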